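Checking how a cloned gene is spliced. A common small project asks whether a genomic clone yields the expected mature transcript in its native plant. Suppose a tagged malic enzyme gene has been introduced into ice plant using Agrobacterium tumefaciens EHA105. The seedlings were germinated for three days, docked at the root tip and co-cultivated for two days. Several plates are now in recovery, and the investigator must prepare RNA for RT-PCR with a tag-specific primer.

Harvest the cotyledons alone, after one day of recovery, then blot and freeze them immediately. Although cutting the root increases the proportion of expressing seedlings, the wound does not predict where expression occurs. With EHA105 it appears mainly in cotyledons, sometimes in hypocotyls, and not detectably in GUS-stained roots. Root RNA therefore risks a false negative, while whole seedlings probably dilute the transcript.

Weigh spare cotyledon pairs and pool n = target mass / mass per pair, within column capacity. A 30 mg target with 1.5 mg pairs requires 20 seedlings. For three-day-old seedlings infected with bacteria induced in acidic AB-MES containing 200 µM acetosyringone, roughly three quarters should contribute, though possibly through few cells each.

Because the distribution rests on limited staining evidence, confirm it in a parallel batch stained whole. Use intron-containing GUS, which bacteria cannot splice. Run a plant reference transcript, a no-RT control and a plasmid control. If the cDNA gives only the reference band, consult the stained batch before doubting the clone. Map expression afresh for another plant, strain or delivery method.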